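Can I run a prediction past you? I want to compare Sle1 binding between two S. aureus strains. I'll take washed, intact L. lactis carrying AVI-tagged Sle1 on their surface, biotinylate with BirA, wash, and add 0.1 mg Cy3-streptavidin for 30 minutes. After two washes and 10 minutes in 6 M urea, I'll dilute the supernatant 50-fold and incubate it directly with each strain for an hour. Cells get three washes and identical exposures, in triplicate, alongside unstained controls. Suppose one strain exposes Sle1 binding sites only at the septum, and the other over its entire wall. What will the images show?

The signal depends on Cy3 staying attached to functional Sle1 throughout. BirA biotinylates the exposed tag, streptavidin binds it, and the washes remove most free label. Urea then releases Sle1 from the wall, while the exceptionally stable biotin–streptavidin complex should largely survive ten minutes. Dilution leaves 0.12 M urea, low enough for the small LysM domains to refold and bind. Any probe left on the producers or lost to aggregation reduces brightness equally for both strains.

Naturally biotinylated L. lactis proteins could conceivably carry Cy3 into the extract. However, the biotin carrier protein is cytoplasmic and inaccessible to streptavidin in intact cells. Traces from damaged cells would also have to bind S. aureus and survive three washes at levels rivalling Sle1, which is unlikely.

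Sle1 is a wall hydrolase and may separate some daughter cells during the hour. That could change how many septa are seen, but it is unlikely to make local binding resemble uniform coating.

The images should therefore show the expected contrast. The first strain will have Cy3 bands, rings or spots at division sites, with some patches on newly separated cells and otherwise dim walls. The second will have fluorescent outlines around whole cells, and unstained controls will be essentially dark.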